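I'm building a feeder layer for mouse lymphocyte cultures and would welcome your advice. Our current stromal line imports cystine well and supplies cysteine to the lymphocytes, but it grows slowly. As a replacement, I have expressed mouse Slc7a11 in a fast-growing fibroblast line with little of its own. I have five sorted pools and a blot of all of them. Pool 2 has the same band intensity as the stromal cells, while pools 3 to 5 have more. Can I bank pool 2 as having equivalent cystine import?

Hold off on banking, because pool 2 may fall short. SLC7A11 supplied from a construct tends to give less transport per unit of protein than the endogenous version. It reaches the membrane with SLC3A2, which your fibroblasts already share among other transporters, and competition for that partner is the suspected cause. Protein left inside the cell still contributes to your band.

This expectation rests on a handful of lines expressing C-terminally tagged protein. Whether it holds in your fibroblasts, and by how much, is something the following plan will tell you.

1. Seed the stromal cells, untransduced fibroblasts and all five pools in 12-well plates, with spare wells for cell counts and protein. Use healthy cultures, avoiding oxidants and glutamate depletion. Leave out the 2-mercaptoethanol often added to lymphocyte medium, since it lets cells bypass this transporter.
2. Give each assay well 0.04 µCi of [14C]cystine in medium containing 5 µM cystine. Run a time course to choose a linear interval, and verify that erastin suppresses the signal.
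3. Wash, lyse and count. Subtract background, divide by cell number, and express each result as a multiple of the untransduced value.
4. Bank the pool whose multiple is closest to the stromal line's, and put that value on the label. This is the deciding step, and you should be ready for it to favour pool 3, 4 or 5 despite the extra protein. If none reaches the target, sort for higher expression or try co-expressing Slc3a2.
5. For each line, calculate (uptake per milligram of cell protein) / (normalised band intensity). Dividing a pool's result by the stromal result gives its relative efficiency, with values below one indicating a shortfall.
6. Compare the chosen pool with the old feeders for lymphocyte support. Equal import does not ensure equal cysteine release, so confirm the behaviour you need before switching over.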